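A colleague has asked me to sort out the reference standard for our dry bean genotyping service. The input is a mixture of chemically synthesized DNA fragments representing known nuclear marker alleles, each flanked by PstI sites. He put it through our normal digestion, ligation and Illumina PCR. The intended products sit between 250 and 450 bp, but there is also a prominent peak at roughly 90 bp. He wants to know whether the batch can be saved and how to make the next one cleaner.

Normally I would call this primer dimer and purify it away. The weakness of that habit is that length says little about origin, and purification hides the evidence. In PstI libraries from whole bean leaves, a peak here probably comes from mitochondrial DNA, seemingly because the long primers bind imperfect matches. For those I would strip out organelle DNA with Triton X-100 and combine annealing and extension at 72°C.

This input, though, consists entirely of synthetic nuclear marker fragments. Nothing in the tube came from a leaf, so there is no mitochondrial genome to amplify and there are no organelles for detergent to dissolve. I can stay with the normal diagnosis.

I'll rescue the batch by excising the 200 to 500 bp region, which covers all his intended products, and then recheck its profile and concentration. For the next batch, I'll ask him to use less primer and a hot-start polymerase, with a no-template reaction alongside. We'll inspect both before cleanup to see whether less dimer is actually forming.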